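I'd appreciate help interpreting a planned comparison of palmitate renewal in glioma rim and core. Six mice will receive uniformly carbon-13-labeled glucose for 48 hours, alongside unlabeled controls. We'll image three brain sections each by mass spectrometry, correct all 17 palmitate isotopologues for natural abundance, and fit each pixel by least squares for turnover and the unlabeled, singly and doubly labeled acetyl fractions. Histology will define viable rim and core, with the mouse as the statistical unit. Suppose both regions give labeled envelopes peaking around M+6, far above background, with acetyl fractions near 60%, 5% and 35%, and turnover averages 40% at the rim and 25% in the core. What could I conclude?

Each pixel contains a mixture of old palmitate, which sits at M+0 after correction, and new palmitate assembled from eight acetyl units. Your acetyl fractions give an average of 0.75 labeled carbons per unit, or six per new molecule, which agrees with an envelope peaking around M+6.

The point to weigh is whether fitting the precursor labeling leaves turnover poorly determined. That happens when labeling is so weak that new molecules overlap heavily with old ones, allowing a little well-labeled synthesis to resemble a lot of poorly labeled synthesis. Here, the chance that a new molecule contains no label is 0.6 to the eighth power, or about 1.7%, so the two populations are almost completely separate. The envelope's position and shape determine the acetyl fractions, while its share of the total signal determines turnover. Because the fractions sum to one, you are fitting only three free parameters to 17 isotopologues, with signal far above background. The extra unknowns therefore cost little precision, and fitting them protects you from mistaking a regional difference in tracer supply for a difference in renewal.

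The similar acetyl fractions show that the new palmitate in both regions came from similarly labeled precursor, so weaker labeling in the core doesn't explain its lower value. Average the pixels and sections to one rim and one core value per mouse, and report the six paired differences with a confidence interval. These are fractions of each region's pool, so absolute synthesis rates would also require pool sizes.

Provided the difference is consistent across mice, you can conclude that viable rim renews its palmitate faster than viable core. About 40% of rim palmitate was newly synthesized during the 48 hours, against 25% in the core, a difference of 15 percentage points or 1.6-fold.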